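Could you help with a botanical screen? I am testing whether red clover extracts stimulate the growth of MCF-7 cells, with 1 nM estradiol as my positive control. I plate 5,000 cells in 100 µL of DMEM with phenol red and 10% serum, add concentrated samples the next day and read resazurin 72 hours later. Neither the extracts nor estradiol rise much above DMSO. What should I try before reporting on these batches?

Recover the estradiol response first, because until then a negative extract tells you little. Your cells are probably filling their medium with secreted factors that mask hormone-driven growth. Ordinary serum supplies too little estradiol for you to assume saturation.

1. Drop to 1,000 cells per 100 µL and let them attach overnight.
2. Make up extracts, estradiol and vehicle at final strength in warm, fresh medium, with equal DMSO.
3. Draw off all the old medium, a few wells at a time, and promptly run 100 µL of treatment down the wall.
4. Do this again each day, including in controls. This step matters most, since stronger samples, repeat spikes and added medium leave those factors in place.
5. Calculate (treated − blank)/(vehicle − blank) and verify hits by counting, as extracts can interfere with resazurin.

The approach rests on limited work with estradiol and MTT, so first try your positive control in changed and unchanged wells at two densities. If you need to detect activity against an estrogen-deprived background, you will still need stripped serum.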